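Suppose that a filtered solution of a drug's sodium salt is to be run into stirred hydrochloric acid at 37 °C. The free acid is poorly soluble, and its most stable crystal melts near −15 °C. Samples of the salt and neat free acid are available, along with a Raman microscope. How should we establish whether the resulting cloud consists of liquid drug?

Undissolved salt is the customary worry, but filtration removes it before the experiment starts. A subtler issue is that the quickest method, matching one band to a reference, identifies a material by a single value, which unlike things may share. In plant gene editing, for instance, donor DNA inserted at the wrong site can give a PCR product of just the size expected for correct replacement.

Such confusion needs a second candidate. With many drugs, that is an unreferenced crystal form whose band coincides with the melt's, so that solid is reported as liquid. Here, however, the vessel is about 50 degrees above the melting point of the most stable crystal. No crystalline free acid can grow or persist.

Use the ordinary comparison. Record the salt and the neat liquid acid at 37 °C, choose a strong band that distinguishes them, and focus on several wet droplets. If their band matches the neat acid's, report liquid drug.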